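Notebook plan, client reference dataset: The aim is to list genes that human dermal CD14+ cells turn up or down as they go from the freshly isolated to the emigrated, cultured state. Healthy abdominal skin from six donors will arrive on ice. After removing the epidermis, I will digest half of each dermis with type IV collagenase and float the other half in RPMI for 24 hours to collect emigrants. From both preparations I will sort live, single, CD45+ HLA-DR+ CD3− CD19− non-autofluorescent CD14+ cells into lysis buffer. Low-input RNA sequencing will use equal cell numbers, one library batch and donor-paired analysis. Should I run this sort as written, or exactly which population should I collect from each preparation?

Comparing two sorted samples reveals gene regulation only if the gate captures the same kind of cell in both. That holds when a uniform population is split and one half is cultured. Here, digestion releases cells whether or not they can move, while floating collects only those that leave the tissue, so the question is whether your CD14+ gate contains cells with different tendencies to emigrate.

It probably does. Excluding autofluorescent cells removes many resident macrophages, but the remainder still includes CD1c-negative, macrophage-like monocyte-derived cells alongside CD1c+ CD11c+ cells with more dendritic character. The latter should be better represented among emigrants, although some labs find this enrichment and others do not. Macrophage genes could then appear to switch off, and dendritic genes to switch on, without any individual cell changing its expression. Donor pairing, equal cell numbers and a single library batch would not correct this, because the same shift would recur in every donor.

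The remedy is to match the migration-competent subset on both sides. Choosing CD1c-negative cells would risk comparing a largely stationary population with its few emigrants. Requiring CD1c and CD11c gives a closer match, while retaining CD14 excludes most conventional dendritic cells. Markers can drift during culture, so this does not prove lineage, but it removes the most obvious source of mismatch.

Type IV collagenase is a reasonable choice for preserving these surface markers. Digestion can induce stress transcripts, although some such effect is inherent in the freshly isolated state you want to describe. Likewise, the response to RPMI belongs to your intended endpoint. The narrower gate will yield fewer cells, which low-input sequencing should accommodate.

Change the sort: from both preparations, collect live, single, CD45+ HLA-DR+ CD3− CD19− non-autofluorescent CD14+ cells that are also CD1c+ CD11c+, and label the dataset as that subset. I am fairly confident the broad gate risks confusing cell composition with regulation, and moderately confident this gate matches the populations well enough for your gene list.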